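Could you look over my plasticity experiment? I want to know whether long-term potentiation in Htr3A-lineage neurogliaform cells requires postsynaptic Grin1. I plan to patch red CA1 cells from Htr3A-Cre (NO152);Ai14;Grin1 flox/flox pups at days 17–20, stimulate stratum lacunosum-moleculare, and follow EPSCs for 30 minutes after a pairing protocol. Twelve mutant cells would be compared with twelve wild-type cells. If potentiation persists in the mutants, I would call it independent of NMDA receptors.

That conclusion could be wrong, because surviving potentiation might come from cells that still have the receptors. Expect about half your red cells to retain NMDA/AMPA ratios above 1, and only about a quarter to lose synaptic NMDA current entirely.

Test each cell, keeping inhibition blocked and the stimulus fixed. Take the AMPA peak at −70 mV before pairing, since potentiation would inflate it. After the plasticity run, add 5 μM DNQX and take the NMDA peak at +50 mV. Divide NMDA by baseline AMPA. Pairing could alter NMDA current too, so check that wild-type cells run this way still exceed 1.

Analyze cells above and below 1 separately, verifying that the lower group has small or absent NMDA currents. Use the upper group as within-slice controls, together with reporter-negative neurogliaform cells and wild types, because a high ratio can hide partial loss.

Record about 24 mutant cells to get twelve below 1. Call potentiation independent of postsynaptic NMDA receptors only if it persists in the roughly six with no detectable NMDA current, adding cells if those are inconclusive.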